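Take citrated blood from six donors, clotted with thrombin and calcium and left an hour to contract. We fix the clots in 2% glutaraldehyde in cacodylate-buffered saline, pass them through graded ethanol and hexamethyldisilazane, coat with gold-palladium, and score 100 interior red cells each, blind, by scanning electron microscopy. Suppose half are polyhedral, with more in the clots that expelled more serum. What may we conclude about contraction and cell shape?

The main question is whether the facets form during contraction or during preparation. Thrombin gels blood within minutes, and much of the platelet-driven contraction occurs within the hour. Red cells initially occupy roughly 40 to 45% of the volume, so a clot that halves in volume while retaining most of them reaches roughly 80 to 90% packing. Rounded bodies jam at roughly 60 to 70%, beyond which soft cells must flatten against their neighbours. Contraction is therefore sufficient to produce polyhedra.

Ethanol and hexamethyldisilazane may shrink the specimen by roughly 10 to 30% in length. However, the cells are already cross-linked, and they shrink together with the surrounding network. This alters dimensions and can open cracks, but is unlikely to turn discs into interlocking polyhedra. Osmotic effects of the fixative would likewise tend to wrinkle or crenate cells, and would not readily explain a relationship with serum expelled before fixation.

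Slow fixation of the interior could matter if soft cells reached the ethanol. Glutaraldehyde penetrates roughly a millimetre in the first hour and more slowly thereafter, so ordinary fixation of millimetre-scale pieces for several hours is adequate. At 2%, or about 200 mM, a generous bath will not run out. Meanwhile, fibrin holds the interior cells packed, leaving them little room to relax.

The result supports the conclusion that polyhedral red cells are common inside these contracted clots and become more frequent with greater contraction, most plausibly because the platelet-fibrin network compresses them. The figure of one half applies to the sampled interior, and the relationship across six donors remains an association to which haematocrit could contribute. Matched clots with contraction inhibited would test causation directly.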